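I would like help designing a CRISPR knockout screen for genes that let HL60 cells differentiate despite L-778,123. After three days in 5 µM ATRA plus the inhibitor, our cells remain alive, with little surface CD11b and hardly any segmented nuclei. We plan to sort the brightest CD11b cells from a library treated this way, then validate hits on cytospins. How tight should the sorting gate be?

Most people would start by sorting the brightest few percent, but that assumes there is a differentiation block to rescue. HL60 cells held in L-778,123 lose surface CD11b and lobulation even while strongly inducing granulocytic genes. Your screen might select for restored protein delivery or reduced drug exposure instead.

Before ordering the library, compare untreated cells, inhibitor alone, ATRA with vehicle, and the combination by Day 3 RT-qPCR. Express ITGAM, ITGB2 and JAML as 2^(−ΔΔCt), where ΔΔCt is the sample's target-minus-reference Ct less the same difference in untreated cells. Check that your reference holds steady. In duplicates of both ATRA conditions, wash everything out at 24 hours and assay surface markers and respiratory burst on Day 3. These should appear even where nuclei remain unlobulated.

If the combination induces the panel as ATRA does, well beyond both other controls, drop the differentiation rescue screen. You could recast it as a screen for surface CD11b display, bearing in mind that the trafficking mechanism is inferred. Your original premise holds only if induction fails in living cells.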